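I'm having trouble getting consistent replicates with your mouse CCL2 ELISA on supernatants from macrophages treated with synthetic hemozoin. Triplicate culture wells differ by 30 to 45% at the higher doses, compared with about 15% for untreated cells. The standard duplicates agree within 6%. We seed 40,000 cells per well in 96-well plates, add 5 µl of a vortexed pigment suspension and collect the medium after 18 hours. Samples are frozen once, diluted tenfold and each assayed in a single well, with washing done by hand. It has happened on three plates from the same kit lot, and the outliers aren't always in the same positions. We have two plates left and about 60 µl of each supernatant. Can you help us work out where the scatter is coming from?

The likeliest source is uneven pigment delivery to the culture wells, since the scatter grows with dose and your standards agree well. Hemozoin clumps and settles quickly, so 5 µl additions can vary considerably. Pigment carried into the supernatants is the next suspect, followed by dilution or washing errors.

You can separate these with about half a plate. Choose two scattered triplicates and one untreated triplicate. From each well-mixed sample, make two independent tenfold dilutions using 12 µl each. Spin the remainder at 10,000 g for 10 minutes and make two more from the top. Assay all 36 alongside duplicate standards.

If the repeats agree but the culture wells still differ, the variation arose in culture. If spinning removes the scatter, it was carryover, so clarify all samples before freezing. If repeats of the same sample disagree, mix thoroughly after thawing and add a 30 second soak to each wash. Should that persist, send us the lot number and raw readings before using your last plate.

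For the next culture, sonicate the stock, dilute each dose in complete medium and add 50 to 100 µl per well, remixing between additions. Check the wells under the microscope for even pigment and cell loss, as toxicity at high doses also adds scatter. Your untreated 15% suggests a realistic target.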